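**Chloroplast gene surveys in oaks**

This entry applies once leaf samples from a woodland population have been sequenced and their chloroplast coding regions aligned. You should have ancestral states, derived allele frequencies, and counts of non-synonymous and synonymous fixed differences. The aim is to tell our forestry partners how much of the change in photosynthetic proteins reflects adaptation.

These variants arise on effectively non-recombining genomes, where sweeps can fix mildly deleterious neighbours.

1. Compare R = non-synonymous polymorphisms/(synonymous polymorphisms + 1) below 15% and at 15–75%, because an excess among rare variants reveals potential hitchhikers.
2. Calculate adaptive substitutions as non-synonymous divergence − R × synonymous divergence, using 15–75%. A positive value suggests sweeps.
3. If both signs appear, add unfixed variants above 75% and recalculate. Omitting them hides relaxed constraint and tends to inflate adaptation.
4. Report both windows, because clonal interference favours the narrower one, and background selection can depress both.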